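When a cell vanishes from a count, has it left the sample? Cultures given a large dose of the compound FDI-6 contain many cells whose nuclei no longer show with a standard DNA dye, for unknown reasons. A nuclear count omits them, while a whole-cell stain finds them.

Mouse blood stem cells also seem to vanish in the first hours of inflammation, if they are identified by the protein CD201. They have merely lowered it, and other markers show steady numbers. In each case, a second identifier recovers cells that treatment has hidden from the first.

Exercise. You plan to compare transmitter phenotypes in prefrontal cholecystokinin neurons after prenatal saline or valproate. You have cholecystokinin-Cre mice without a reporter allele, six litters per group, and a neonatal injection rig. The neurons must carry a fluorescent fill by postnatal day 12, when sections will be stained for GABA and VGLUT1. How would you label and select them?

Solution. The cells are named for a product that treatment can suppress, so demanding that product would exclude responders. Cholecystokinin is as unreliable here as the DNA dye or CD201 above. Selecting on it would understate the shift from GABA to VGLUT1.

The second identifier turns out to be Cre, although you could not deduce this, since the same gene drives it. Neurons can contain Cre shortly after the marker's transcript and protein become undetectable, possibly through slow turnover or faint transcription. No reporter cross is needed while that lasts.

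On day 9, stain pups from both groups for Cre with cholecystokinin protein, and separately with transcript. Divide marker-negative, Cre-positive cells by all Cre-positive cells. If valproate raises this fraction without lowering the total, inject at that age with a Cre-dependent herpes vector, which labels within three days, whereas AAV takes weeks to peak. Include Cre-negative pups to measure leak. Count every filled neuron, and only then score its marker and transmitter.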